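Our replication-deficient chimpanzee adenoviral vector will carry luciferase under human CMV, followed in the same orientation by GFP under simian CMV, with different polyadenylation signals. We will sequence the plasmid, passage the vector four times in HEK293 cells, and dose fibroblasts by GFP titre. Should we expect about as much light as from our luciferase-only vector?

One of your genes is bracketed by related sequences pointing the same way. During repeated copying, such sequences can recombine and drop the DNA between them, probably by way of short conserved stretches. Here luciferase would be lost while GFP stayed on under a hybrid promoter. So you may get far less light, despite a correct plasmid and a good titre, and wrongly blame weak expression.

Human and simian CMV share only about 61% identity, yet can nearly eliminate the intervening gene within three passages. The evidence is too thin to fix your rate, but assume that intact genomes may be a small minority. Replace simian CMV with an unrelated promoter such as EF1α. Then digest DNA from purified fourth-passage vector beside the plasmid, checking that the luciferase fragment keeps its strength relative to backbone bands.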